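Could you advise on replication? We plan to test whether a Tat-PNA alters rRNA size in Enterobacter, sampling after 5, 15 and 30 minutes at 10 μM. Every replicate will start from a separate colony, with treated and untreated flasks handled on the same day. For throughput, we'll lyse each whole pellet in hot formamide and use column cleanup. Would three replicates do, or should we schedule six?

Day-to-day variation is the customary concern, and your paired flasks already take care of it. Before counting replicates, though, consider that only one arm brings the test compound to the lysis step. If a treatment interferes with sample processing, the error recurs in every repeat, and more replication merely makes it more convincing.

There is a specific reason to suspect that here. In Salmonella, 15 minutes with 10 μM Tat-PNA leads to strongly shifted 23S and 16S bands after hot formamide and columns, but normal ones after lysozyme and the same columns. We don't know why, or whether Enterobacter follows suit. If it does, six replicates could agree on a size change that never occurred in the cells, and you would have no pellets left to check.

Put an extraction trial first on the schedule. Prepare untreated, targeting Tat-PNA and scrambled Tat-PNA cultures at your intended density, covering your exposure times. Don't economise by substituting free Tat or a different carrier, as either can miss the effect. Divide each sample between formamide and lysozyme (0.5 mg/mL in TE, pH 8.0, five minutes at room temperature), and purify on matching columns. Run 60–100 ng on 6% polyacrylamide with 7 M urea.

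A shift shared by both conjugates and confined to formamide would mean using lysozyme throughout. Once the extraction passes with each conjugate, begin with three independent replicates.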